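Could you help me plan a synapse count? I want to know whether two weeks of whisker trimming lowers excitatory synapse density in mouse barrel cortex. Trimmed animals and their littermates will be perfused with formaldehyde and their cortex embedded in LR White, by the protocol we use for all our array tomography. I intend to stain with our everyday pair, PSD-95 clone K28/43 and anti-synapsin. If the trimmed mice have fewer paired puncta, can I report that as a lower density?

Yes, provided the difference holds across animals. The antibody becomes a concern when tissue history or processing changes. K28/43 gives no specific signal in resin sections of human autopsy cortex, and it gives dense nonspecific labeling in mouse cortex treated with osmium. With such material, you would check it against an independent antibody and known-good tissue, then screen sibling clones if it alone failed.

Your samples are formaldehyde-fixed mouse cortex in LR White, prepared as you always prepare them. K28/43 labels synapses well in exactly that material, so you have no reason to look for a replacement.

Cut serial 70 nm sections from the same layer in each animal, and stain both groups together. Count PSD-95 puncta that sit next to synapsin, expecting most real ones to appear in two or more sections. Leave out nuclear signal and lipofuscin. Divide each count by the volume sampled, and compare the groups with the mouse as the unit of analysis. Go ahead with K28/43.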